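A volunteer keeps pressing the left button after the reward has moved to the right. Learning experiments often count choices of the lower-valued option as exploration, but habit produces them too, so people with stronger habits seem more adventurous.

In picture memory tests, calling a near-copy "new" earns credit for spotting a change. Someone who fails to recall the original answers identically, so forgettable scenes can seem well discriminated. Both scores admit events irrelevant to their purpose, and groups supply those events unequally.

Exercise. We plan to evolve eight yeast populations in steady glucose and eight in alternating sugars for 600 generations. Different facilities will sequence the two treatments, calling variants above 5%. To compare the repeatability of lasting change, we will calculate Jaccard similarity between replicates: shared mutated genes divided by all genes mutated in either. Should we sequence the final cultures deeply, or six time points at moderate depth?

Solution. This denominator also accepts irrelevant entries, and whichever group collects more will score differently for that reason alone. Like habitual presses and forgotten pictures, fleeting variants and calling errors get counted as the real thing. Here they lower the score, so if one facility or diet yields more, those populations will seem less repeatable.

Choose six time points, because an endpoint cannot show what persists. Mutations detected only once can create an apparent treatment difference, and neither the 5% cutoff nor subtracting chance overlap prevents this. Count each mutation's appearances within its population before grouping by gene. Compare treatments using all mutations, then using those seen at least twice. If the gap closes, and the lower-scoring treatment has more genes supported only by single sightings, those probably explain it.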